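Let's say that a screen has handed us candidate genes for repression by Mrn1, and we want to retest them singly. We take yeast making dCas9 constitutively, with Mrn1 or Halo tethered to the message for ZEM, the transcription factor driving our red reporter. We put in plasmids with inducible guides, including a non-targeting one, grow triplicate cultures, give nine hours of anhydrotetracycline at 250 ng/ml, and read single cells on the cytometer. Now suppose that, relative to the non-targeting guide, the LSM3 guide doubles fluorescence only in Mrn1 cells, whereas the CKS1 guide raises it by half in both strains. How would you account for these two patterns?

Let's draw the chain first. Tethered Mrn1 represses the ZEM message, less ZEM is made, and the red reporter dims. Halo gives us the same chain without Mrn1's activity. A knockdown that relieves Mrn1 repression should therefore brighten the Mrn1 strain preferentially, whereas one acting elsewhere should affect both.

LSM3 fits the first pattern. Lsm3 belongs to the Lsm1–7 ring, which works with Pat1 to promote decapping of deadenylated messages. If Mrn1 sends the ZEM message down that route, depleting Lsm3 lets it survive longer. Lsm3 also serves in splicing and general decay, but a broad disturbance large enough to double the output should show up in Halo cells too.

We should ask whether Halo cells are simply too bright to rise further. Their response to the CKS1 guide argues against a detector ceiling, although it doesn't strictly exclude saturation of the ZEM-responsive promoter. That would have to be nearly complete to hide a doubling, so it is the less likely reading unless we are driving ZEM very hard.

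For CKS1, we should remember that the cytometer reports total fluorescence per cell. Cks1 partners the cyclin-dependent kinase Cdc28, and depleting it can delay division while cells keep growing. Nine hours spans several normal generations, so cells half as large again, holding correspondingly more red protein, are quite plausible. Whatever the mechanism, multiplying both strains by 1.5 leaves the Mrn1-to-Halo ratio unchanged.

So we read LSM3 as a real contributor to Mrn1 repression, with a twofold relief that most likely reflects impaired decapping and decay, though it does not establish direct binding. We read CKS1 as a Mrn1-independent effect, most likely enlarged cells from a cell-cycle delay. Forward scatter in the existing data should show that enlargement, and normalising for size should shrink the CKS1 effect while preserving the LSM3 effect.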